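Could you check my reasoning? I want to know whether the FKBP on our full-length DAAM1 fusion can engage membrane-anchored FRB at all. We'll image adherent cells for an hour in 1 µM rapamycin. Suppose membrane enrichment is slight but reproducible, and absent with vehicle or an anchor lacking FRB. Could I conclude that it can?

Your readout depends on delivery, and a properly addressed protein can still travel badly, making it look defective. In one yeast, the nuclease MAD7 edits poorly with a nuclear signal that suits Cas9, possibly because too little arrives. DAAM1 does recruit poorly, probably because actin retains it, so substantial relocation calls for temporary depolymerization with latrunculin A.

To mislead you, though, retention would have to create your signal, or your claim would have to depend on its size. Retention only reduces recruitment, and you are asking whether any occurs. Enrichment requiring both drug and FRB would answer yes. Go ahead with rapamycin alone and the controls you've listed.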